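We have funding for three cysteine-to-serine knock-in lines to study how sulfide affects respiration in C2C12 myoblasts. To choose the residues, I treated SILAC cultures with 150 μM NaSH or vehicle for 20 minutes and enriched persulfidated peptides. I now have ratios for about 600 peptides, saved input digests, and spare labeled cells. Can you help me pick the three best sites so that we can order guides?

Ratios like yours arise from peptides captured in both cultures, because untreated cells already carry persulfides. A brief NaSH pulse may add almost nothing measurable, yet you would still get a long list with something at the top. Taking the three highest ratios could mean building cell lines around noise. Establish induction before ordering guides.

1. Pilot your NaSH condition against vehicle, alongside 200 μM Na₂S₄ for 30 minutes. This control matters most, because polysulfide modifies reduced thiols directly and sulfide cannot.
2. Quench with trichloroacetic acid and label with iodoacetyl-biotin under denaturing conditions. Mix the SILAC partners, digest, save some input, and capture on streptavidin. Elute with TCEP and alkylate with iodoacetamide.
3. Divide every ratio, including your existing ones, by the median for non-cysteine peptides in the matching input. Never center the eluate, since a working donor moves most of it. Discard eluted peptides without cysteine.
4. Check for disulfide-linked false positives by counting bead-retained peptides bearing both labels. Expect about 1-2%.
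5. Compare distributions. Flat NaSH beside shifted polysulfide supports a lack of detectable induction. Two flat distributions call for troubleshooting reagents, enrichment, and normalization.
6. If NaSH alone is flat, vary dose and duration in the myoblasts, and consider 1 mM GYY4137 for four hours. Purified proteins are an unreliable substitute. Also measure total persulfidation in identically treated cells. Findings are mixed across labs, with sulfide salts raising total signal in some cells over 1 to 24 hours, and the cause of the difference is untested.
7. Run an effective condition in four replicates with label swaps, requiring quantification in three. Select increases of at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios. Distrust scattered hits that fail multiple-testing correction.

Choose reproducible responders with plausible links to respiration. A site that responds only to polysulfide is susceptible, but has not been shown to respond to NaSH. Detection favors abundant proteins, so flat data leave rare sites and other effects of sulfide open.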